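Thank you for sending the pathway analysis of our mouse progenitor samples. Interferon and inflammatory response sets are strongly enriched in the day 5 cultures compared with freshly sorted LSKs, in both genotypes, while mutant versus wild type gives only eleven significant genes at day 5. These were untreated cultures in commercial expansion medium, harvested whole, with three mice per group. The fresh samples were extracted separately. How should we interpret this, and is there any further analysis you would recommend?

The enrichment most likely reflects the change in cell composition and the response to culture, with little evidence so far of a genotype effect. By day 5, LSK cultures usually contain differentiating myeloid cells, which express many genes in these sets. Most commercial expansion media contain albumin and favor both differentiation and inflammatory cytokine release, so check your formulation. These cytokines, medium components and dying cells may also induce the genes in the remaining progenitors. Because extraction batch coincides with time point, batch correction cannot separate the two, although extraction alone is a less likely explanation for a coherent interferon signature.

I would first inspect the genes driving the enrichment. Increases in Elane, Mpo, Lyz2 and S100a8, with loss of Hlf and Mecom, point to differentiation, while a coordinated rise in Ifit1, Isg15, Rsad2 and Oasl2 supports an interferon response. Deconvolution against a mouse marrow single-cell reference would help, though only approximately for cultured cells. Check RNA integrity and gene body coverage between batches too.

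Eleven significant genes means that few differences were detectable with three mice per group, so modest effects remain possible. I would run enrichment on the full ranked mutant versus wild type list at each time point, then test the genotype by time interaction, accounting for mouse if samples are paired. Plot the eleven genes by animal, confirm the genotypes from the reads where possible, and look for Xist or Y-linked genes that would reveal a sex imbalance. If your gene is linked to basal interferon signaling, cytokines in the culture might mask its effect, so compare the genotypes in albumin-free polyvinyl alcohol (PVA) medium, where these stay low, before calling it dispensable.

The most useful next experiment is to sort day 5 cultures into EPCR-positive, Kit-positive, lineage-negative cells and CD11b-positive cells, and compare them with equivalently sorted fresh cells by qPCR. Avoid relying on Sca-1, since interferon induces it. Freeze the lysates and extract everything together, ideally from five or six mice per genotype. A signal confined to the myeloid fraction indicates composition. If it persists in the primitive fraction, test for mycoplasma and compare with a defined PVA medium or IFNAR1 blockade. For now, I would report it as a culture-associated signature shared by both genotypes in this medium.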